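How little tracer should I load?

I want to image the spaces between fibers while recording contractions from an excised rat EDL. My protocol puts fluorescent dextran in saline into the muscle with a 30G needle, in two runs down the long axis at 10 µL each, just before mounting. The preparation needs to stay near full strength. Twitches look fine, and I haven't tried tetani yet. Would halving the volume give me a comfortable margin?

Best answer: Probably not, because the needle runs are what cost you strength. Two of them will take roughly 30% off maximal specific force even if you never press the plunger. Adding 20 µL of saline makes no detectable difference.

The needle looks too thin to do that, but its area is a poor guide. It may cross many short, slanting fibers on its way down the muscle, though that explanation is untested. Your twitches cannot reassure you either, since the deficit appears mainly at 100–200 Hz.

Measure tetani in that range in four groups with matched handling: untouched, dry needle, saline and tracer. Compare each with the one before it to separate puncture, fluid and dextran effects. Expect dry needle and saline both to land near 0.7 of untouched force. That number has little evidence behind it, so trust your own ratio.

Then try one run, or shorter runs, and see whether labeling is adequate. Keep the chosen path fixed. Turn to the volume if saline muscles are clearly weaker than dry-needle ones.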